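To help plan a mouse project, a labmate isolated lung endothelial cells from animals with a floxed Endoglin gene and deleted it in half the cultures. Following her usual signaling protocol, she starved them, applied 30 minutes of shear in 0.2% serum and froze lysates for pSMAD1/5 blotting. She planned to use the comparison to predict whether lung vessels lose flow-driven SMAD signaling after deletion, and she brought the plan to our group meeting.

Our review concluded that she could end up predicting the wrong direction. Diluting serum five-hundredfold leaves at most about 30 pg/mL BMP9, while ALK1 takes around 50 pg/mL to respond half-maximally. Cells then lean on Endoglin for ligand capture more than they would with a blood-like supply. In HUVECs, reducing Endoglin impairs the brief response in low serum, makes no detectable early difference in 20% serum and increases pSMAD1/5 after a day in 20%.

We asked her to make complete medium with 20% serum the principal condition, omitting starvation even for static cultures. She should apply 1 and 30 dyn/cm², stepping up gradually for long high-shear runs, and take lysates at both 30 minutes and 24 hours. Deleted and intact cells should be compared at matching serum, shear and time. Only a loss that remains with abundant ligand would justify predicting a requirement.

Her frozen samples still describe ligand-limited cells, and a BMP9 add-back would test that interpretation. The expected pattern rests on limited human cell culture evidence, so she must check it in her mouse cells and eventually in lung sections.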